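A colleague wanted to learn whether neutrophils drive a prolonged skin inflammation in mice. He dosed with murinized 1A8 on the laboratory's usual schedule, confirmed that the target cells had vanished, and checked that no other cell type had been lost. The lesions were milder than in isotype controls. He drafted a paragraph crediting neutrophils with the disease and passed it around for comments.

The validation overlooks gains. This reagent can raise circulating and skin monocytes even when depletion is complete, and they might alter the lesions themselves. Evidence for the rise is limited, so he should compare his own absolute monocyte counts in both compartments with the inflamed controls, since percentages increase automatically. If counts rose, he should repeat using another regimen, such as the weaker rat 1A8, confirming that tissue neutrophils fall while monocytes stay level. Milder lesions again would support his paragraph. Otherwise, deeper depletion and monocytosis both remain possible explanations.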